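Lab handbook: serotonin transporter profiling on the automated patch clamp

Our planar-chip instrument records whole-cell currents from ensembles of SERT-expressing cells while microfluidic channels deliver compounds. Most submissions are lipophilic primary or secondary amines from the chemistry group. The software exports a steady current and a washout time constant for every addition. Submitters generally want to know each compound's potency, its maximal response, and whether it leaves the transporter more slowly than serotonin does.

1. Use pH 5.5 for all recordings. The bath contains (mM) 140 NaCl, 3 KCl, 2.5 CaCl₂, 2 MgCl₂, 20 glucose and 10 MES. At pH 7.4, about 80 times more amine is neutral and able to enter cells, where it inhibits transport and depresses maxima.

2. Keep the internal solution at pH 7.2. Use (mM) 133 potassium gluconate, 5.9 NaCl, 1 CaCl₂, 0.7 MgCl₂, 10 EGTA and 10 HEPES. This supports forward cycling but does not stop accumulation.

3. Run a serotonin curve first. A Km near 1 µM indicates that transport tolerates the acid.

4. Program 5-second additions at −60 mV. Normalize to 10 µM serotonin at the same recording site to cancel expression differences, then fit I = Imax·C/(Km + C). Flag bell-shaped curves, which suggest continued loading.

5. Verify that exchange finishes within 100 ms. Slower fluidics distort decays, so move to a manual rig if necessary.

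6. Follow substrate at five to ten times Km directly with 100 µM cocaine at pH 5.5, disabling any intervening rinse. Never omit this step. Even in acid, stored amine can diffuse back out and rebind, so the default washout constant can mislead. The blocker traps returning transporters and may remove the whole apparent difference from serotonin.

7. Fit single exponentials, including serotonin run identically. Its rate, about 3 s⁻¹, reflects the potassium-dependent return step, so report matching compounds as having unresolved off-rates. Slowness abolished by blocker indicates rebinding. Only slowness that survives supports slow release or a slow conformational step. State the ionic conditions, because rates depend on them.

8. Repeat at tenfold higher concentration, since extra slowing points to residual permeation.

Support for this procedure comes from a few related amines, and other labs report mixed outcomes. Check each new chemical series by running buffer and blocker washes side by side.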